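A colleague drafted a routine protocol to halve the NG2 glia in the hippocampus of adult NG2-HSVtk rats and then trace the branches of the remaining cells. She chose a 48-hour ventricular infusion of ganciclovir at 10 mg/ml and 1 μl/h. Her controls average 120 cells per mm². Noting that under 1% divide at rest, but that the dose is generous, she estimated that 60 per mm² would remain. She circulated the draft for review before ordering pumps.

The usual approach is to settle somewhere between a slow division rate and a strong dose, and its flaw is that the division rate does not stay slow. Killing NG2 glia prompts their neighbors to divide, which makes them sensitive to the ganciclovir still flowing in. This feedback seems to sweep through almost the whole population in two days. The draft would probably leave her next to nothing to trace.

The prediction should be redone first. Daily dose is concentration × flow × 24, here 240 μg. On that regimen she should expect roughly 85% loss in one day and over 99% in two. Control density times surviving fraction gives about 18 cells per mm² at 24 hours and about one or fewer at 48. The resting rate is no reason to soften either figure.

The schedule then needs to change. Half depletion probably occurs within the first day, so she should pilot collections at 8, 16 and 24 hours and expect considerable scatter. A weaker solution is worth piloting, but it also needs early sampling, since even 0.5 mg/ml can leave almost no cells after a week.

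To verify the loss, she should count only cells positive for both NG2 and Olig2, as NG2 alone also marks pericytes and debris. Each hemisphere needs its own count because the cannulated side loses more. She should confirm that Olig2 cells lacking NG2 have not become more numerous, which would point to marker loss. BrdU given during infusion will test for recruitment into division, although it cannot prove that every dead cell divided. Drug-treated wild types, pericyte coverage and a barrier leakage assay will address specificity.

Finally, she should assess inflammation and neuronal survival, since her traced cells may sit in damaged tissue even with slower ablation. These expectations rest on one rat line and apply near the infused ventricle. Experience elsewhere is mixed, so her own pilot should fix the final timing.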